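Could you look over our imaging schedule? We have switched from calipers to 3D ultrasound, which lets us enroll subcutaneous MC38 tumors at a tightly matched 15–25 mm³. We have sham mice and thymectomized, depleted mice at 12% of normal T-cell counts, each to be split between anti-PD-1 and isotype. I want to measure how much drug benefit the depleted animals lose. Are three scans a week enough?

Three scans are fine, but reconsider enrollment. Tumors that small can respond in both hosts, however precisely you match them. Run your four arms as a pilot at several sizes, including 100–200 mm³. Whether antibody alone works on bigger MC38 tumors varies between labs, so you need your own answer. Should even shams fail there, give everyone 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, starting antibody two days later. Shams may then benefit while depleted mice do not. The evidence is limited, so confirm that separation before scaling up.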